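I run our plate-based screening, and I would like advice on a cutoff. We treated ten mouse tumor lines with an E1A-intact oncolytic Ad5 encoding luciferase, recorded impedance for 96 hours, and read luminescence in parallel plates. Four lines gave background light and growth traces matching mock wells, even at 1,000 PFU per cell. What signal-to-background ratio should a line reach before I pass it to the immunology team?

No luminescence cutoff should exclude a line from immune studies. Luciferase reports transgene expression, and impedance follows attachment and growth. Both can miss an infection that halts after the early genes, even though such cells may upregulate MHC I and CD80 and form treatable tumors.

Make new E1A expression your pass criterion. Prepare companion plates at 0, 10, 100 and 1,000 PFU per cell and lyse them for Western blots at 24 and 48 hours. Add a permissive human line, plus wells washed straight after dosing to account for input material. Use RT-qPCR with a no-reverse-transcriptase control for borderline bands. Avoid substituting genome qPCR, which also counts surface-bound virus. Fail a line only when E1A is absent at the maximum dose and the human line is positive.

Send your traces and luminescence along as guides to which lines can model killing or transgene activity. Ask the immunologists to check both surface markers and efficacy in immunocompetent mice, since this reasoning comes from one line and backbone and needs confirming with yours.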